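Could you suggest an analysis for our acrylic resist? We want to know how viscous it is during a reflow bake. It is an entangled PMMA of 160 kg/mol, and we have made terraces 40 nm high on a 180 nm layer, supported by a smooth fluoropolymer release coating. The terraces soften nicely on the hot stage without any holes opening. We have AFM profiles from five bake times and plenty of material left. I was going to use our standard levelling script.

Add a reference sample first, because a standard script assumes that the melt sticks to its support. Yours may slide enough to dominate the flow.

For polystyrene on amorphous fluoropolymer, the slip length b in levelling plateaus near 300–350 nm above roughly 100 kg/mol. That is far below dewetting values, but tens of nanometres describes only short chains. The scale is monomer size times monomers between entanglements. A similar b at your mid-step thickness, h₀ = 200 nm, would make the fitted viscosity about six times too low, since flow speeds up by 1 + 3b/h₀. Those numbers are not established for PMMA, so measure your own.

Bake identical terraces on bare silicon and on the coating, side by side. Fit the silicon with b = 0 to obtain v, and divide surface tension by v for the viscosity. Fix v and the thicknesses, then fit only b on the coating with ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

Finally, check that the profiles collapse against x/t^(1/4) and that a second thickness returns the same b.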